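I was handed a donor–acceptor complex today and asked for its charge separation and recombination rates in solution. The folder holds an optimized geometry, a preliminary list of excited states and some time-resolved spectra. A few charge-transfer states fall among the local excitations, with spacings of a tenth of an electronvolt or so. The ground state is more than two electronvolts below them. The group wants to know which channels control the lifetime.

The interleaving of charge-transfer and local states is what catches my eye. They can mix, and that reaches even their couplings to the distant ground state. I can see a likely reason in the two-state fragment charge difference formula, where Δq is the donor-minus-acceptor charge matrix:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Any contamination of Δq₁₂ gets multiplied by the gap. Recombination couplings can come out 30 to 100 times too high, which means three to four orders of magnitude in rate. I would expect separation couplings to move only about threefold at most, up or down. Fairly pure charge-transfer character won't tell me which states are safe, so I need the multistate treatment throughout.

First I'll recompute the excitations with an optimally tuned range-separated functional. Then comes the part that matters most: building the full Δq matrix over the ground state and every low-lying local and charge-transfer state, including bright ones. I'll diagonalize it and sort the eigenvectors into neutral blocks, with eigenvalues near 0, and charge-transfer blocks, near ±2. After I transform the adiabatic Hamiltonian into that basis and rediagonalize inside each block, the elements connecting blocks are my couplings. I'll keep adding higher states until these stop drifting, especially for recombination.

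For driving forces I'll use relaxed geometries and state-specific solvation, since linear response can leave charge-transfer energies too high. Marcus–Levich–Jortner rates for every channel then go into a kinetic model with internal conversion, provided the states are localized and weakly coupled.

The evidence for those error sizes is narrow and other labs' findings are mixed, so I can't just rescale pairwise values. I'll compute both sets and compare the predicted kinetics with our spectra. Agreement will be only indirect support, because inverted-region rates are very sensitive to driving force and reorganization energy.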